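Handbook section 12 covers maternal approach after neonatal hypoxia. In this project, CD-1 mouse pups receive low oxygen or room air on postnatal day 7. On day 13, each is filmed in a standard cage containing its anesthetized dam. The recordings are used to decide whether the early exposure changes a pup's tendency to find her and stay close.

Always test on 30 cc of soiled home bedding mixed with 100 cc of clean corncob. A wholly clean floor may immobilize most pups despite the dam's presence, making fear resemble weak attachment.

1. Set aside each litter's full supply in advance. Standardize the sampling site and bedding age so that odor strength is comparable.
2. Distribute the mixture uniformly, because clumps could lure pups off course.
3. Pilot with untreated pups from several litters, since the recipe may not suit every strain. Address freezing through the bedding and late arrival through trial length, then fix both.
4. Place the dam identically each time, release one pup at one end, and film from overhead for five minutes. Warm the dam and waiting pups, as both chill easily.
5. Empty, clean and dry the cage between pups to remove trails. Refill only with that litter's mixture.
6. Measure entry, latency, summed time and mean nearest distance for the belly and back zones. Log immobility separately to expose freezing.
7. Censor non-arrivals, which might have approached later. Sample several pups per litter and model litter, because siblings vary but are not independent.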